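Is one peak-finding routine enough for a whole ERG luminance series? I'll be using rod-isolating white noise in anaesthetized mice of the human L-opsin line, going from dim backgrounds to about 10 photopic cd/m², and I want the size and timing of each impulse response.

Check which way up the responses are before running it. At roughly 2.5 cd/m² and through the top of your range, this preparation gives inverted, cone-like traces that a peak finder would score as rod responses. That outcome isn't uniform across labs, so record rod and cone responses twice at each end of your series, on matched backgrounds. Plot them, signs preserved, against identically analysed steady-light noise. If inversion repeats above noise, screening every trace for polarity should help. Describe inverted levels separately, without explaining them, and omit them from your rod curves.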